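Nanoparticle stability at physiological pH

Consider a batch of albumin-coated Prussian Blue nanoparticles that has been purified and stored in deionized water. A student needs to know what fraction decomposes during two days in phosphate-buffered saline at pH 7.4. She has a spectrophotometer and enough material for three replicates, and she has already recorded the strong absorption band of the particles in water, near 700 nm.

She should dilute each replicate into the saline and read it within a minute, taking this as 100%. At one wavelength and steady pH, with buffer blanks subtracted, percent remaining is 100 × A(buffer, t) / A(buffer, 0).

The water spectrum would exaggerate the loss. Transfer to pH 7.4 blue-shifts the band and lowers it by around a fifth in seconds, although the amount must be measured for each formulation. This change reverses with acid and destroys nothing. Decomposition takes hours, so a prompt buffer reading includes the optical change while missing little breakdown.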